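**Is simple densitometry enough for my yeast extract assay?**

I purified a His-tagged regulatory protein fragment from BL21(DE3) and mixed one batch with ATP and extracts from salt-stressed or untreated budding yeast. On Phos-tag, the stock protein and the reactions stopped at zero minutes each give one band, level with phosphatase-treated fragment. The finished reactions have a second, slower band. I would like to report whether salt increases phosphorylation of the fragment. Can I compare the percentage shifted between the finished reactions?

**Best answer**

Yes. Endpoint percentages mislead when a substrate leaves E. coli already phosphorylated, as can happen even without a kinase domain. The gel then counts the host's phosphate along with the extract's. Your stock and zero-minute lanes contain only the band that matches dephosphorylated protein, so your baseline is effectively zero. Use the batch as it is.

1. Put the salt-stressed and untreated reactions side by side on one Phos-tag gel. They should contain equal substrate, extract protein and ATP, and have been incubated for the same time. Include a no-extract control.
2. Image the gel or blot without saturating either band. If yeast proteins overlap the fragment, detect it through the His tag.
3. Measure both bands in each lane and subtract the local image background.
4. Calculate f = slow/(slow + fast). Because nothing was shifted at the start, this is the net fraction phosphorylated during incubation.
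5. Run the same samples on an ordinary gel to check that loading is even and the fragment is intact.
6. Treat a portion of a finished reaction with phosphatase. The new band should collapse into the fast one, confirming that phosphate caused the shift.
7. Repeat with extracts from independent cultures. Plot the individual values and report the difference between treatments with its uncertainty. A fold change is also reasonable if the untreated value is well above the detection limit.

If both extracts shift nearly all the substrate, shorten the incubation so that a difference has room to show. Describe any increase as greater net phosphorylation by the salt-stressed extract, since the assay reflects all its kinases and phosphatases together and does not identify one enzyme.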